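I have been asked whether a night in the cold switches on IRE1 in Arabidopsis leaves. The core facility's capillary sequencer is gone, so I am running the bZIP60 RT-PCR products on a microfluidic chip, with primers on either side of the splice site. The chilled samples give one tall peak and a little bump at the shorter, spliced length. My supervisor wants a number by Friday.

Most people would start by dividing the bump by the total signal. But PCR across the bZIP60 double hairpin can make spliced-size product from purely unspliced template, and a chip will display that just as a capillary does. It could be my whole bump.

So I need genomic DNA, which holds no spliced molecules, amplified in replicate beside the cDNA. I will match the unspliced input, keep primers, polymerase and cycling the same, and put both on each chip.

Next I will dilute the template. If both peaks respond linearly, I can take the spliced fraction from molar signals, f for leaves and b for genomic DNA, and report 100 × (f − b) / (1 − b). If the tall peak saturates whenever the bump is measurable, I will calibrate against diluted spliced RNA and give copies per microgram, less the genomic background.

I don't know how large the artifact is on this setup, so my replicates must tell me. Chilled leaves count as positive only if they exceed the background mean by three standard deviations.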